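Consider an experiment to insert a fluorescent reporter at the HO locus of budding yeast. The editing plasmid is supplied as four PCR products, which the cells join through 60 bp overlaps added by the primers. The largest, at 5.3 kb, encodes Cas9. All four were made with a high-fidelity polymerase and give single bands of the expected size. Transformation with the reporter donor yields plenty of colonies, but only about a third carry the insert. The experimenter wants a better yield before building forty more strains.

The usual practice is to pick the most accurate polymerase and trust a clean band, but a gel cannot show whether the overlaps are present. Losing one shortens this cassette by about 1%. Yeast can circularize the marker and origin without Cas9 and grow unedited, so incomplete ends may cost more than point mutations do.

Test the ends directly. Dilute each purified fragment and re-amplify it with primers of about 20 nucleotides matching the outermost bases of its overlaps. The original tailed primers are unsuitable because they rebuild missing ends. Include a no-template reaction and, if available, a correctly assembled plasmid.

If the plasmid amplifies and a fragment does not, remake that fragment from its original template with another polymerase, such as PrimeSTAR GXL, even at some cost in fidelity. Then retest. If both fail, troubleshoot the assay. Passing shows only that some molecules are intact.

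Transform about 50 fmol of each verified fragment with 500–1000 ng of donor, and sequence any plasmid kept for reuse. Evidence for this remedy is limited, so check that your edited fraction rises.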